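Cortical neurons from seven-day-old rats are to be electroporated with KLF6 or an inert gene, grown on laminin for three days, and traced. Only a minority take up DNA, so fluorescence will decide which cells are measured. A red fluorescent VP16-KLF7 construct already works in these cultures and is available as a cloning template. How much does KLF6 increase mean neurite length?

Suppose fully active KLF6 adds length D, a fraction p of fluorescent neurons express it, and the construct retains a fraction a of its activity. Averaging over fluorescent neurons gives an observed gain of p × a × D.

KLF6-2A-mCherry brings p near one, but a can be around one third, although VP16-KLF7 tolerates that linkage. Untagged KLF6 with a separate reporter keeps a at one and p around 0.9. Therefore, co-transfect one part EGFP plasmid with four parts untagged KLF6 or control plasmid. The estimate of a is thinly supported, so measure it against untagged KLF6 before adopting any linked design.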